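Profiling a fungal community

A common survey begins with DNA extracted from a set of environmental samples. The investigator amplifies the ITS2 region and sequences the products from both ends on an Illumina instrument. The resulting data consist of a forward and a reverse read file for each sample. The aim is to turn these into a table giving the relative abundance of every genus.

ITS2 varies in length, which makes truncation at a fixed position unsuitable. Leaving reads whole carries its own bias, however. Certain taxa yield reads that deteriorate abruptly partway through, and these are discarded during filtering or merging. Even the most abundant genus can disappear, inflating all the rest. Cutting each read where its own quality fails preserves the usable portion.

1. Remove primers and read-through, and examine each sample's quality in both directions.
2. Apply Trimmomatic to all samples in paired-end mode with SLIDINGWINDOW:5:20, which cuts where a five-base mean first drops below Q20. Retain complete pairs.
3. Run DADA2's filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, followed by error learning, denoising and merging.
4. Compare read retention and genus counts with an analysis that omits step 2.

Merging requires the mates' combined length to exceed the amplicon's by at least 12 bases. If long amplicons drop out, trim more gently or use forward reads alone. The number of fungi affected is unknown and these settings may not be optimal, so verify them with a mock community of expected taxa.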